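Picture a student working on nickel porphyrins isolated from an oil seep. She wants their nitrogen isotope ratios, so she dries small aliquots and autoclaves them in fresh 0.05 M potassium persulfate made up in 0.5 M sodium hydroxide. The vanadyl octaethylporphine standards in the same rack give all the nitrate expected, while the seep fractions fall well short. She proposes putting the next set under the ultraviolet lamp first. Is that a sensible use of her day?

Yes, it is. We hesitate to blame a stubborn pigment when the persulfate is only weakly basic, because the recipe itself is then the likely culprit. But she already has half-molar hydroxide, and her standards show that the reagent works. Nearly complete conversion of a pure vanadyl standard promises nothing about nickel complexes in a natural extract. So she should proceed with the customary pretreatment, irradiating for six hours in dichloromethane, then drying and digesting as before. She should carry a solvent blank along and check the recovery again.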